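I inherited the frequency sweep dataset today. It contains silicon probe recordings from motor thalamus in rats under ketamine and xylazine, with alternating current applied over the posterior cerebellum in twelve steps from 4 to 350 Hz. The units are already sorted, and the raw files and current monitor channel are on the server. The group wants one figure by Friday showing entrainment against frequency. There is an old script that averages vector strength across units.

I should add a doubled-phase score at all twelve steps before averaging anything. The script gives PLV1 = |mean(exp(iθ))|, and I also need PLV2 = |mean(exp(2iθ))|. Whichever is higher will determine responsiveness, against a cautious 4.2/√N for N spikes.

My reason is that cerebellar current often makes thalamic cells fire at two opposite phases, probably because the folds reverse Purkinje cell orientation. An even split erases vector strength, and even a 2:1 split leaves only a third. Doubling puts the clusters on top of each other. Since splitting is likeliest where stimulation works best, roughly around 100 Hz, the old script could flatten the very peak we want.

I will look through all the histograms, subtract a moving cycle-averaged artifact, and check for spikes vanishing at both current extremes. Rescoring with unrelated false periods will show what chance produces across twelve tests, and I will vary the cutoff too.

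Friday's figure gets both curves, plus the share of responders with PLV2 above PLV1. Its caption must explain that PLV2 needs peaks half as wide to score equally.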